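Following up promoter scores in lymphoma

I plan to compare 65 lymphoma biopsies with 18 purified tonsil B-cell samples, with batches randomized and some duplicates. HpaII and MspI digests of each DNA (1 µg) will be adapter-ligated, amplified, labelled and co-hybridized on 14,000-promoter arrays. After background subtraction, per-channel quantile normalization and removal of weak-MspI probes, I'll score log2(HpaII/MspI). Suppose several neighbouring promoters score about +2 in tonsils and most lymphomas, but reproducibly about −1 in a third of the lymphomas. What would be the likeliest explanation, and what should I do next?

The likeliest explanation is regional hypermethylation of those promoters in a third of the lymphomas. Confirm it by quantitative bisulfite sequencing, then ask whether the genes are silenced.

HpaII cuts only unmethylated CCGG sites, whereas MspI cuts regardless of CpG methylation. A fall from +2 to −1 therefore means roughly eightfold less amplifiable HpaII product relative to MspI, as expected when unmethylated promoters become heavily methylated.

Neighbouring promoters changing together might suggest a deletion, but copy loss lowers both channels and largely cancels in the ratio. A homozygous deletion would leave either weak MspI signals, which you filter out, or signal from residual normal cells, which should look unmethylated. Restriction-site variants would also affect both enzymes, and would hardly hit several promoters at once.

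Assay several CpGs per promoter in low-scoring lymphomas, high-scoring lymphomas and tonsil cells, including flanking promoters to locate the boundaries. Then measure the transcripts by RT-qPCR and check whether the methylated cases share a lymphoma subtype.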